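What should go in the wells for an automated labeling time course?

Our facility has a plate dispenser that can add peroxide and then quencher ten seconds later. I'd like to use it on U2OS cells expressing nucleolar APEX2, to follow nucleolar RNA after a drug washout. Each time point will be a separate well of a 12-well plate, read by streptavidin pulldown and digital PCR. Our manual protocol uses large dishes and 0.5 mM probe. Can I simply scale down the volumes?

Best answer: Change the loading as well, because 0.5 mM forfeits yield that small wells need. Preload with 5 mM biotin-aniline for 30 minutes at 37°C before dispensing peroxide to 1 mM. This captures more RNA even in ten seconds, with no apparent specificity cost and little toxicity from loading. Don't substitute biotin-phenol, which becomes markedly less selective at 5 mM. Your cell line and compartment need their own check, so try both biotin-aniline concentrations. Choose the higher if nucleolar RNA recovery grows and its enrichment over a mitochondrial transcript persists.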